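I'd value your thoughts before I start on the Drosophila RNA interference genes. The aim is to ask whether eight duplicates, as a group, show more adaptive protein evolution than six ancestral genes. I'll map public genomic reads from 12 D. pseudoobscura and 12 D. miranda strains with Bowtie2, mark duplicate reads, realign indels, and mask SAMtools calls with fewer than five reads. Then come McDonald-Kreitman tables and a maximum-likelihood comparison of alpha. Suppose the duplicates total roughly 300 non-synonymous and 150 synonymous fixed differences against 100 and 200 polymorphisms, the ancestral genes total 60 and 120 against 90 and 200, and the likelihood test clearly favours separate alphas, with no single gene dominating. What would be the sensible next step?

Those counts point to much more adaptive evolution in the duplicates. Using alpha = 1 − (Pn/Ps)/(Dn/Ds), the pooled estimates are 0.75 for the duplicates and 0.10 for the ancestral genes.

The alternative I would weigh is that the duplicates are simply less constrained. That would raise non-synonymous polymorphism along with divergence, yet Pn/Ps is nearly the same in the two groups, at 0.50 and 0.45, while Dn/Ds differs fourfold, at 2.0 and 0.5. Weakly deleterious variants can depress alpha, but closing this gap would require discounting about 65 of the 90 ancestral non-synonymous polymorphisms and none in the duplicates. Such a lopsided correction is implausible given the similar polymorphism ratios.

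The sensible next step is to report both maximum-likelihood alphas with confidence intervals, the likelihood test and the per-gene tables. Scanning around the duplicates for selective sweeps would then address whether the adaptation was recent. With no single gene driving the contrast, you could conclude that the duplicates, as a group, show more adaptive protein evolution.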